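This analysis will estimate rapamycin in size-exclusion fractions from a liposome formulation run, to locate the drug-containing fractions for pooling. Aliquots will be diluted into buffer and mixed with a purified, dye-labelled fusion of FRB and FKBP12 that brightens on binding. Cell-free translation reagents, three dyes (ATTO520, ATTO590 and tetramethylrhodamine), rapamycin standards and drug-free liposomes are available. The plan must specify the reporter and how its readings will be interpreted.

The reporter will carry one ATTO520, the most responsive of these dyes, in a short N-terminal tag. Eight flexible residues, FRB, an unlabelled linker of about fifteen residues and FKBP12 will follow. We will not copy the double labelling that can benefit antibody sensors, because a second dye in this linker reduces the fold response. Placing FKBP12 first would also reduce it.

Readings will use 0.5 nM sensor at 25 °C in phosphate-buffered saline with Tween 20 and 1% bovine serum albumin. Response will be calculated as fluorescence with sample divided by fluorescence with the matching drug-free control. The reference containing 1 µM rapamycin should brighten about 1.5-fold, as most quenching remains after binding.

That expectation applies to purified sensor in buffer and is not established in the presence of liposomes. We will therefore run standards both in buffer and in matching drug-free liposome fractions. Concentrations will be read from the matched curve, corrected for dilution and used to select the fractions to pool.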